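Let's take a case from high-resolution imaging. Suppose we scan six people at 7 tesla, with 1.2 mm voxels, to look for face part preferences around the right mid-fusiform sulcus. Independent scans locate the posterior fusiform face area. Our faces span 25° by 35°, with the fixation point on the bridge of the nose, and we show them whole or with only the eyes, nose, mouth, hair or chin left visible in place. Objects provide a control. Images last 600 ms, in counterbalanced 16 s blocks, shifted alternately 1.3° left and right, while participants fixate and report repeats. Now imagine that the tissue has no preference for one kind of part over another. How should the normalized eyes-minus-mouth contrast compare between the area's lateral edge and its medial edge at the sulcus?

Let's follow the signal from the screen to the contrast. Our face is 35° tall, and we fixate the bridge of the nose. From ordinary facial proportions, each eye is centred roughly 5° from fixation, with its inner corner closer, while the mouth is roughly 10° below. Because the parts stay in place, changing the part also changes the eccentricity.

On the retina, does our jitter mix those positions? A 1.3° sideways shift barely changes the mouth's eccentricity and moves one eye inward as the other moves outward. Fixation preserves the difference, and counterbalancing only deals with order.

Next the signal reaches ventral cortex, where large receptive fields could blur position away. They do blur it, but a substantial bias survives, and the mid-fusiform sulcus marks a transition from centrally biased cortex laterally to more peripherally biased cortex medially. Our two edges lie along that very gradient. A separation of a degree might hardly matter, but we have about a twofold difference in eccentricity. Laterally, the mouth loses much more drive than the eyes, while medially it is at less of a disadvantage.

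Then we measure blood oxygenation. Draining veins and partial volume effects mix neighbouring signals, but 1.2 mm voxels should retain a gradient spanning several millimetres. Finally, normalization removes overall response gain, and the object control cancels in the subtraction. Neither removes a position preference that changes across the cortex.

So we should expect eyes-minus-mouth to be more positive at the lateral edge and smaller, possibly negative, at the medial edge, even with no part preference at all. Retinotopy would mimic a face part map. To separate them, we should present each part at the same set of retinal locations, matched for size, and map receptive field positions independently. A true part preference would follow the part when it moves.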